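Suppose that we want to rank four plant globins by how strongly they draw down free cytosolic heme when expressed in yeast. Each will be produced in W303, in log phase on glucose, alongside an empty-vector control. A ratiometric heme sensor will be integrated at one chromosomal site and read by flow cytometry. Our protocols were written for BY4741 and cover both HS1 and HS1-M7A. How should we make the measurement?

The obvious worry is that globin production will alter the sensor's copy number, but a single integrated copy takes care of that. Less obvious is that our idea of a normal starting level comes from just one established stock. Lines kept for decades lose functions unnoticed, and expectations formed in one background then fail in another. The liver cancer line HepG2 has almost no RNA for the widespread enzyme NSD1, so an attempt to lower it there has next to nothing to act on.

In our case the loss lies in the protocol's strain. BY4741 has a partly disabled Hap1 transcription factor, which happens to raise free heme. Following its protocol in W303, we would choose M7A, probably start at the floor, and rank all four globins as having no effect.

M7A's well-known 20–50% occupancy is thus a property of HAP1-defective yeast. W303 has functional Hap1 and ample total heme, yet usually fills M7A to only a few percent. HS1, too saturated in BY4741, is about 70% occupied and should register a decrease. Because these W303 figures are approximate, first read both sensors in the empty-vector strain. Obtain R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells, where R is the eGFP/mKATE2 ratio. Calculate occupancy as (R − R_empty)/(R_full − R_empty). If the pilot agrees, calibrate HS1 in each globin strain and rank the globins by the fall in its occupancy.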